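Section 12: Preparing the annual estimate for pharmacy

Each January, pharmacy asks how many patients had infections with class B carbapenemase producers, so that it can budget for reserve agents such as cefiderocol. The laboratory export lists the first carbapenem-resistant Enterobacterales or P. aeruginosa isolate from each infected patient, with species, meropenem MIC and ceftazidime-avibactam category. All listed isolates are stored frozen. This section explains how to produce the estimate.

Most people would start by filtering for ceftazidime-avibactam resistance. That can undercount, because some isolates with functioning class B enzymes appear susceptible at the zinc concentrations in routine media, including microdilution broth.

1. **Retain every carbapenem-resistant isolate.** Susceptibility excludes class B in none of these species.
2. **Test each for NDM, VIM and IMP by PCR.** This does most to make the estimate sound, since gene detection is independent of the medium's zinc.
3. **Calculate the susceptible fraction of carriers for each species.** Borrowed figures are unsafe, as the share can run from zero to around a quarter.
4. **Examine susceptible carriers by EDTA-modified carbapenem inactivation.** Zinc is a plausible explanation only if the enzyme works. Sequence those without clear class B activity, because the gene may be truncated or a serine carbapenemase may be masking it.
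5. **Give pharmacy the carrier total, listing active but susceptible isolates and broken genes separately.** Allow for reserve agents for the former, whose response to ceftazidime-avibactam remains uncertain.
6. **Flag carriers' susceptible reports as unreliable and inform their clinicians.** Old results may guide future treatment.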